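Cell staining is meant to reveal which nanobodies, or small antibody fragments, recognise a receptor's outer face. Some bind only when a drug occupies the receptor, and may touch both, so a drug-free screen rejects them.

Beads coated with a malaria protein are meant to gauge how well antibodies get parasites engulfed. Live parasites need far less antibody, possibly because their dense coat presents the target better, although handling also differs. In both assays, a reduced setting understates an interaction.

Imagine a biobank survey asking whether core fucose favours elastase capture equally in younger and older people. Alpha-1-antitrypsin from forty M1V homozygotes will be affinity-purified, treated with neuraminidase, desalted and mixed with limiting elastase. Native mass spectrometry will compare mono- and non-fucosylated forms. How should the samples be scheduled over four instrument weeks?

Before booking anything, notice that every sample loses part of its natural setting, and with it any activity that the setting supports. Fucose remains, like the receptor or the coat protein, while sialic acid goes, like the drug or the parasite surface. Both age groups would show no advantage, and their agreement would be mistaken for biology.

Desialylated M1V forms complex equally well with or without core fucose, whose benefit probably passes through the sialylated glycan tips. Digestion therefore changes function, and needs testing for each protein and variant. Spend the first days confirming that untreated glycoforms resolve, running untreated and digested aliquots at one elastase dose in three independent experiments. Compare complex-to-free ratios between peaks 146 Da apart. Then give the remaining time to untreated samples, mixing ages within each day, and reduce the donor count if longer acquisitions require it.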